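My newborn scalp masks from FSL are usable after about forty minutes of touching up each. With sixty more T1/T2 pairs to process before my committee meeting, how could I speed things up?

If you're giving betsurf both scans, drop the T2 first. In newborns it can worsen the scalp outline, possibly because skin shows less clearly on it. Try thresholding the T1 automatically (Otsu), followed by step 4 below, which tends to leave fewer large errors. Compare that and T1-only betsurf against three corrected masks, checking the worst patches.

If both still need heavy editing, use your corrected masks as atlases.

1. Pick five to eight with varied head shapes.
2. Bias-correct the T1s with N4.
3. Register each atlas head to the new baby with antsRegistrationSyNQuick.sh, transfer the masks with nearest-neighbour interpolation and take a majority vote.
4. Fill holes, keep the largest component and smooth by about 1 mm.
5. Test on three corrected babies outside the atlas set, then batch overnight and edit only those whose overlay snapshots look wrong.

For remaining repairs, ITK-SNAP's slice interpolation lets you draw on roughly every fifth slice.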